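Dear colleague,

Anyone counting plant virus genomes with red and green reporters would expect equal delivery to give equal participation. Yet one colour can start replication more often. Cells showing both become rarer, and a formula built on equal shares blames a shortage of founding genomes.

Surgical imaging has a similar trap. Lamp light leaking past a filter can produce a background that rises across the spectrum. Require it to fall, and the fitted tumour marker becomes less certain and probably too faint. Each analysis settles something prematurely, and its answer bears the cost.

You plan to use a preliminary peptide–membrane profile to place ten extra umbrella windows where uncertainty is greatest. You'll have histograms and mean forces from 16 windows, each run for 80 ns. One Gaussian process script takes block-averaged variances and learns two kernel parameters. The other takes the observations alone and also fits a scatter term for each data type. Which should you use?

The first script treats a partial measurement as the whole truth. Anything such a measurement misses is passed on to the quantities still being learned.

Your variances occupy the place of the equal shares and the falling background. They omit kernel mismatch, and the length scale stands to suffer as the founder count and marker did. In these fits it tends to shorten, which can inflate uncertainty between windows. You could spend your ten simulations filling gaps that the analysis created.

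Choose the second script. The noise has to cover model mismatch as well as sampling, so infer one variance for histogram values and one for forces alongside the kernel. Allow both to rise well above your block estimates. With sparse data, sample all four parameters, since optimising tends to give narrower error bars. Check that the length scale isn't far below your spacing, and then place windows using uncertainty that includes the variation between draws.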